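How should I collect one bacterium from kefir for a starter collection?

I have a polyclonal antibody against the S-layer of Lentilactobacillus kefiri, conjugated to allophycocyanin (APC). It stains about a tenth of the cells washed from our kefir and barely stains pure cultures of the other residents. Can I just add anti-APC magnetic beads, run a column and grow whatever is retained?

Best answer: A column retains whatever is physically connected to a bead. That includes unlabelled species stuck to your target, however specific the antibody. Rinsing leaves them attached, and they may flourish once you culture the eluate.

Release them with trypsin after bead binding and before the column. Stain for 15 minutes at room temperature, wash, and bind the beads for 15 minutes at 4 °C. Wash again and remove all the liquid, since any serum inhibits the enzyme. Then incubate in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. Load a conditioned column in the magnet, wash three times, and elute off the magnet.

This can break the attachments while sparing fluorescence and capture. Support comes from only one strain and antibody, so leave half your sample undigested and examine both eluates and flow-throughs by cytometry. You want fewer unstained eluate events with similar target recovery. Shorten the digestion if recovery suffers. Plate and sequence too, because a mixed clump registers as one positive event.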